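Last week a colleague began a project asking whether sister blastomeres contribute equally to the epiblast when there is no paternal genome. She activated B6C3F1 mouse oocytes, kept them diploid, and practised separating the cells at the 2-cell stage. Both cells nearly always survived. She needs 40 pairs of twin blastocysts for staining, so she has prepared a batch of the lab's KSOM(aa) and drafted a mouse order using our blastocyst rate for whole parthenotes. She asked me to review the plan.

Hold the order. Split parthenotes can largely fail in KSOM(aa) that supports both whole parthenotes and split fertilized embryos, so neither group predicts her yield. Surviving separation gives no assurance either. She should start with SAGE 1-Step, a commercial single-step human IVF medium, and pilot it beside another, such as G-TL, with about 25 split parthenotes each from shared activations. She can then size the order from a lower confidence bound on the fraction giving two blastocysts, allowing for other losses. The evidence comes from one laboratory's homemade KSOM(aa), so her own pilot should decide.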